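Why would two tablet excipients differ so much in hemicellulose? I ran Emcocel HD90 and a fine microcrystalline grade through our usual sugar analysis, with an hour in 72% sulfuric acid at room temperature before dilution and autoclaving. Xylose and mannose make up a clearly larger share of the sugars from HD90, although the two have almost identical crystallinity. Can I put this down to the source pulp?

**Best answer:** First compare your recovered sugars, as polymers, with the dry mass weighed. Coarse, agglomerated HD90 can remain partly undissolved after an hour's swell, despite ordinary crystallinity, and missing glucose inflates the other sugars' share.

Ball-mill it, dry it, and compare one-hour and four-hour swells at room temperature, keeping your fine grade as a control. Expect considerably more glucose with little change in xylose or mannose. Falling xylose would indicate degradation. Four hours has limited support and may leave roughly 7% unexplained, so check lignin and extractives and report the gap.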